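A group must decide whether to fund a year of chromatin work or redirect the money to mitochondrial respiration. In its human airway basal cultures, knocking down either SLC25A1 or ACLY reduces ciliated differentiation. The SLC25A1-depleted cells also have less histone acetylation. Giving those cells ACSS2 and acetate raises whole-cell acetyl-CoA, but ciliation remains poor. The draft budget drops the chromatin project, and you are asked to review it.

**Question 1. Do these observations justify dropping the project?**

They do not. The decision assumes that acetyl-CoA from acetate can replace acetyl-CoA from exported citrate. In airway basal cells with impaired export, that bypass can push ciliation even lower while ACSS2 raises the cellular total. The two sources probably feed functionally different pools, which are mixed during extraction. Matching SLC25A1 and ACLY phenotypes point to a shared pathway without showing that another pathway can replace it.

**Question 2. Which experiments should come before the budget decision?**

The priority is to give the depleted cells citrate they can take up. Express SLC13A5, a plasma membrane citrate transporter that these cells nearly lack, and culture them with or without citrate. Confirm a rise inside the cells. Any rescue is likely to be incomplete and to require both components.

In parallel, restore either normal SLC25A1 or transport-dead R282H at matched protein abundance. If only the normal carrier works, transport is implicated.

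Repeat the bypass with enzyme and acetate as independent factors in both depleted and control cells. Establish the medium's starting acetate concentration, because the unsupplemented condition may already be saturated.

For every condition, assay accessibility and H3K27 acetylation at the FOXJ1 promoter around day 2 at the air-liquid interface. After about three weeks, quantify ciliated area and FOXJ1 mRNA, along with goblet cells to reveal any general failure to differentiate.

**Question 3. What would justify funding the chromatin work?**

Recovery of early FOXJ1 chromatin and later ciliation with citrate, together with the ACLY phenotype, would make a good case regardless of the acetate result. The proposal should still treat distinct pools as a hypothesis. Damage from ACSS2 overexpression is an alternative explanation for the failed bypass, and reduced ciliation in ACSS2-expressing controls would make it more plausible.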